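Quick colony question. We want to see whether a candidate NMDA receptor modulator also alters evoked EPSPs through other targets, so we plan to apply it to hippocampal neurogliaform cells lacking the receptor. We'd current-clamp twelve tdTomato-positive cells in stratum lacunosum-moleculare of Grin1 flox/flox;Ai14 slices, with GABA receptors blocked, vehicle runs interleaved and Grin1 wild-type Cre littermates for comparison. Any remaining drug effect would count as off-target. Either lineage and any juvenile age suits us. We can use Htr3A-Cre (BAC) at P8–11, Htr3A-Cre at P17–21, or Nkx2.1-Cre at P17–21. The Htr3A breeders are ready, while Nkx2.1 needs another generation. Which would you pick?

Any surviving drug effect will be called off-target, so even a modest remnant of NMDA receptors could produce the wrong conclusion. How well does a red cell guarantee their absence?

Ai14 is a good lineage marker because one easy recombination event turns on a bright, permanent signal. Losing the receptor takes more. Both Grin1 alleles must recombine, and any existing message and protein must then disappear. Reporter and knockout agree best when Cre acts early and strongly, ideally before the cell has made the protein.

Nkx2.1-Cre comes close to that condition. It acts in embryonic progenitors of the medial ganglionic eminence, weeks before recording, and that lineage supplies many hippocampal neurogliaform cells. Htr3A expression begins after cells leave the cycle, and a BAC transgene may reach effective Cre levels later or less evenly than the native gene suggests. Those cells could be red while still carrying receptors.

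The risk is greatest at P8–11. Waiting until P17–21 allows more turnover and might suffice, but would not help a cell retaining an intact allele. Neither vehicle runs nor wild-type littermates would expose the problem, since a smaller drug effect in mutants could mean either residual receptors or a second target. With no preference for lineage, the Htr3A line offers only speed, against uncertainty in the central premise.

Would complete deletion settle everything? Neighbouring excitatory neurons keep their receptors, and with inhibition blocked, the drug could change the recorded EPSP by acting on their activity. That risk applies to either driver.

I would breed the extra generation and use Nkx2.1-Cre at P17–21. First, confirm in a few red neurogliaform cells that the slow evoked NMDA current at +40 mV is absent, and if it persists, hold the drug experiment and try older animals. Second, retest any surviving drug effect with NMDA receptors blocked throughout the slice. Call it off-target if it remains, and treat it as probably receptor-mediated elsewhere in the circuit if it disappears.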